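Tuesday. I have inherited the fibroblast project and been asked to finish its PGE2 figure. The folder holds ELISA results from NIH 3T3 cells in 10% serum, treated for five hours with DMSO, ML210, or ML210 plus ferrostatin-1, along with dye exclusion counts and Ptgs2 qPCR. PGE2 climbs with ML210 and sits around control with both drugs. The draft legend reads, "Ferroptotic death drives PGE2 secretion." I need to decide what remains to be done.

What bothers me is that I cannot tell what ferrostatin-1 does to these cells by itself. It can lower basal prostaglandin release in mouse fibroblasts, perhaps because synthesis needs some lipid peroxide. If it divides output by about the factor that ML210 multiplies it by, I get this very figure with the induction fully intact.

First, I need a fresh experiment with everything in parallel: DMSO (V), ML210 (I), ferrostatin-1 only (F), both (IF), and medium in empty wells (M). I'll match the serum and the five hours, and count total and dead cells.

Second, I'll look at F/V. If suppression is negligible, the old reading of the rescue survives. F has to be above the ELISA's quantification limit, or I will be dividing by noise.

Third comes the deciding comparison, I/V against IF/F. I'll log the concentrations and test the interaction in a two-way ANOVA. If IF/F is around one and clearly lower, the block goes beyond basal suppression. If the ratios resemble each other, dependence stays an open question. The figure gets absolute concentrations and confidence intervals.

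Fourth, "secretion" requires I to be higher than both V and M. Healthy cells use up oxylipins from the medium, so beating V alone might only mean that consumption stopped.

Fifth, I want erastin as another inducer, and FSP1-overexpressing cells with and without induction. I'll measure PGE2 each time, since the qPCR cannot establish what left the cells.

Even then, "death drives" has to go, because both rescues prevent peroxidation along with death. If we want to claim specificity, I will need apoptosis and necroptosis triggered without TNF. Any later macrophage transfer must include F too, as that medium can boost stimulated IL-6.

For now, my legend will read, "PGE2 increased with ML210 and remained at control levels with ferrostatin-1 co-treatment. Suppression of basal production was not excluded."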